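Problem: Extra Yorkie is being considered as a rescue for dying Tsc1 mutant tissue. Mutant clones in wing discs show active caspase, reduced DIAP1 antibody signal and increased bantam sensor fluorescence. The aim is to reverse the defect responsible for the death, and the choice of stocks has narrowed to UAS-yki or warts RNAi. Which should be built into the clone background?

Likely cause: Both choices assume that Yorkie activity has dropped. Losing Tsc1 hyperactivates TOR, which can deplete DIAP1 and bantam activity while Yorkie keeps working. Extra Yorkie might improve survival anyway, falsely appearing to confirm the diagnosis.

Action: Before building either stock, examine fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer across clone borders. Verify their sensitivity by knocking down Yorkie. If DIAP1 protein falls while the reporters hold, restore DIAP1 or bantam directly, at doses that cause no overgrowth alone, and score caspase and tissue size. If the reporters fall, a Yorkie rescue is justified.

Settle disagreements by chromatin immunoprecipitation from 150–200 largely mutant discs and matched normal discs, including IgG, unrelated-locus and Yorkie-knockdown controls. Nuclear staining is no shortcut: when TOR is inhibited, pouch Yorkie accumulates in nuclei and loses phosphorylation while binding and activating its targets less.

Caution: Evidence for the bypass is thin and its mechanism is unknown, so let your own reporters decide.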